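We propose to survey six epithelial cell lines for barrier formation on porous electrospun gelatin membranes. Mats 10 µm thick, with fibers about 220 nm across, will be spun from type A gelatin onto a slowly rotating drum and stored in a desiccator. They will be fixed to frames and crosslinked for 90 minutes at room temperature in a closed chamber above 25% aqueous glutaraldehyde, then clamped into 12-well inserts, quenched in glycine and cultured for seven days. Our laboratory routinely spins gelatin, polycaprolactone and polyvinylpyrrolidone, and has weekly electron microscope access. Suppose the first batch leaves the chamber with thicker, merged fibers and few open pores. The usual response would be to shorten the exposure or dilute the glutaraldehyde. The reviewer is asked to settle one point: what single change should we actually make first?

Shortening the exposure or diluting the glutaraldehyde assumes that too much crosslinking merged the fibers, so let's ask whether it could. Crosslinking ties chains together and restricts their movement. For fibers to thicken and flow into one another, something has to soften them, and we should look for that in the chamber.

Our solution is 75% water by weight, which is about 94% by mole fraction, so we expect the enclosed air to approach 90% humidity or more. Gelatin absorbs water strongly under those conditions and can soften at room temperature. Fibers only 220 nm across take it up quickly, so they may swell and fuse before enough crosslinks form to hold them. Diluting the glutaraldehyde would then make things worse, by raising the humidity slightly and slowing fixation. A shorter exposure might catch the mat before it fuses, but risks leaving it too weakly crosslinked for seven days in medium.

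Could the fibers have merged earlier? Wet deposition on the drum can do that, though it is less likely in a laboratory that spins gelatin routinely, and it is easily seen in an untreated offcut. Desiccator storage argues against damage on the shelf. The glycine and culture medium cannot be responsible, because the defect appears before either touches the mat. Switching to polycaprolactone would avoid swelling, but would change the surface on which we want to compare the cells.

Water uptake is therefore our best explanation, and we can reduce it without cutting the fixative. Saturating the solution with sodium chloride should bring the humidity to roughly 75% or a little below, while retaining some moisture for the reaction.

Our first change should be to lower the chamber humidity in that way, keeping the 25% stock and the 90 minutes. I am fairly confident of the cause, and less sure that this humidity will be optimal. We should image offcuts before and after the chamber, and confirm that a treated piece keeps its pores after a week in medium at 37 °C before seeding cells.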